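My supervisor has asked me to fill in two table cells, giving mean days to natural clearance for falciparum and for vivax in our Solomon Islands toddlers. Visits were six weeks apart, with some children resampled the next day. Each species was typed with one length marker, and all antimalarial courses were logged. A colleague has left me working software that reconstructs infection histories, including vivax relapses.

Side by side, those cells will invite a comparison they may not support. Only for vivax can the software replace one sustained infection with brief episodes connected by same-allele relapses, and such models lean toward doing so. Vivax could look quicker even if both species lasted equally long.

I can test that directly. After anchoring detectability to the next-day pairs and fitting with treatment included, I will generate six-weekly data in which both species share a known duration. That duration will range up to several times the vivax estimate, across different Weibull shapes, detection probabilities and relapse rates. Keeping my priors fixed, I will plot what comes back against what went in. Falciparum should mostly track the diagonal, except with poor detection or a small shape. Run lengths, a relapse-free fit and thinned visits will be supporting checks.

The bias is established for just one model family, so my plot decides the wording. If vivax sags, its cell gets marked "probable lower bound," with a footnote that the upper credible limit is no ceiling and relapse intervals are probably understated. I won't rank the species on this alone.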